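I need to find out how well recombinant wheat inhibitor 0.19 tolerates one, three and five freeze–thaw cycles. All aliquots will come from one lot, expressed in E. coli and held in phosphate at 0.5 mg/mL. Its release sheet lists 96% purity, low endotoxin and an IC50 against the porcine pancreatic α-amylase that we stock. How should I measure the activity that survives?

With any protein made in a substitute host, I first ask whether the activity in its name was ever there. If it wasn't, treated and untreated samples both read zero. This happens with wheat inhibitors: 0.19 from Pichia and CM3 from human cells can inhibit neither amylase nor trypsin, for uncertain reasons, and α-glucosidase is the better-supported target for that CM3.

The trouble requires starting material that doesn't inhibit, however, and your lot already has an IC50 against your own enzyme. Use the ordinary amylase assay. Preincubate the enzyme with dilutions of untreated and cycled aliquots, add starch, and measure rates in the linear range. Fit each curve and report the percentage remaining as 100 × IC50(untreated) / IC50(cycled).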